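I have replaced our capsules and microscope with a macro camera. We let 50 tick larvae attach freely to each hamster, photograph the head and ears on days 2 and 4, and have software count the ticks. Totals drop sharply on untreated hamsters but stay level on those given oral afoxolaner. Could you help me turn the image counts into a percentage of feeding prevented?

Your camera counts dead ticks and misses hidden feeders, so level totals can conceal completed meals and exaggerate protection. Report only no net detachment, with feeding success unmeasured.

Rerun with each hamster caged separately over water, collecting replete larvae twice daily from infestation until feeding ends. Calculate 100 × (C − T) / C, where C and T are mean yields per untreated and treated hamster, then repeat with nymphs after molting. List each treated animal's yield beside its plasma drug level, because one underdosed hamster can supply every survivor.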